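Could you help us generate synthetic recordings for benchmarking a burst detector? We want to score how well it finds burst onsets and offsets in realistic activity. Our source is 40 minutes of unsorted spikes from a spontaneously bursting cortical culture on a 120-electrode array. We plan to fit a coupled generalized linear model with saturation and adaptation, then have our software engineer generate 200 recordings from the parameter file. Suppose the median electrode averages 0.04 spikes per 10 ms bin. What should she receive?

Synthetic recordings like these are built bin by bin: the model computes a mean λ, draws a count, and feeds it back. The draw therefore helps set the offsets you want to score.

Give her the parameters, a negative-binomial sampler and its shape r. Fix r at about 0.2 for your firing level, fit under that same distribution with saturation retained, and compare free runs with your recording.

The variance, λ + λ²/r, far exceeds Poisson's λ at high activity, and this noise cuts bursts short. With a stock Poisson generator, your detector would be scored on frequent, overlong bursts. A Poisson refit would leave it very few to find.

Will this guarantee realistic test data? You can count on a closer match than either Poisson option gives for such a culture, but the match is partial. Mean size, duration and interval fall somewhat short, and closely paired bursts are missed, so the benchmark won't show how well the detector separates those. Generate the set with negative-binomial draws, and present it as a test on well-separated bursts.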